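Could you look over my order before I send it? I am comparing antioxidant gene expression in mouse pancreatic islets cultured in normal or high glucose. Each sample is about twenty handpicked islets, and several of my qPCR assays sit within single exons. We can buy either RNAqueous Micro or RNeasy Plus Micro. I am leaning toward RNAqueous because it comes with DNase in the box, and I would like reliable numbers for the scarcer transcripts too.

Order RNeasy Plus Micro. At low input, its gDNA Eliminator column alone removes nearly all genomic DNA. RNAqueous's DNase can leave enough to inflate scarce transcripts, and some may outlast another digest. The evidence is limited and comes from zebrafish, so check spare islets first. Omit reverse transcription and assay 2 ng of RNA for a single-exon reference gene and the multicopy B1 repeat, alongside water controls. B1 exposes residue that the gene overlooks. Weak B1 amplification alone indicates traces. If both amplify, treat with Heat&Run DNase and test again.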